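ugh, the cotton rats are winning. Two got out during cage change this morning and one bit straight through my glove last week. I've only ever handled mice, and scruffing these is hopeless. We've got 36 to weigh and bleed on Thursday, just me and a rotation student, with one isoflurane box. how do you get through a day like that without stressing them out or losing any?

Stop scruffing them, and do everything under isoflurane. Cotton rats jump and bite far more than mice, so aim never to hold one awake.

1. Before Thursday, check that your protocol covers the anesthesia and bleed route, and ask vet staff to walk you through a couple.
2. Shut the door, block gaps, and open cages inside a deep, smooth-sided tub. Keep a net and leather gloves handy.
3. Let each animal run into a tube or its shelter, cover the ends, and move that into the box. Never grab the tail, because the skin strips off.
4. Induce at 3 to 4%, then maintain at 2 to 3% on a nose cone, with scavenging. Without a cone, you'll have well under a minute, so reinduce if it stirs.
5. Check the ID, weigh, then bleed by your approved route, commonly retro-orbital. Around 200 to 300 µL suits a 100 g animal.
6. Recover each in a warm, lidded cage until it's walking normally.

You handle and bleed while the student records and watches breathing, with only one animal under at a time. Prelabel the tubes and allow five to six hours with a break, or split it over two days if the schedule allows.

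Leave the tubes in their cages from today so they're familiar. And report that bite to occupational health if you haven't, promptly if it's red or swollen.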